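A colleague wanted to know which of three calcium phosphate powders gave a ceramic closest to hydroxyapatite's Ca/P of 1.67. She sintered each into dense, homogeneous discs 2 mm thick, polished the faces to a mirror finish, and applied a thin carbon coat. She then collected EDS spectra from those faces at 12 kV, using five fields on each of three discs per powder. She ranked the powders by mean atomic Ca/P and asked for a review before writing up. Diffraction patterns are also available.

Her approach is sound, and the measurements can be used as they are.

Face-on EDS becomes unreliable on rough or layered specimens, such as calcium phosphate coatings grown by anodizing titanium. The beam can blend a thin outer layer with the material below, and rough features may distort the phosphorus signal. Ratios can then read high enough to reorder the candidates, which is the reason for running line scans across polished sections.

These discs, however, are homogeneous and already polished. The beam samples roughly 1–1.5 µm of a ceramic that stays the same for 2 mm. Cutting one would only expose another flat face of the same material.

For the write-up, she should divide mean calcium atomic percent by mean phosphorus atomic percent for each disc, then give the mean and spread of the three discs for each powder. Differences within that spread should be left unresolved. The diffraction patterns belong beside the ranking, because a mixture of phases can land on 1.67 by coincidence. No further specimen preparation is needed.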